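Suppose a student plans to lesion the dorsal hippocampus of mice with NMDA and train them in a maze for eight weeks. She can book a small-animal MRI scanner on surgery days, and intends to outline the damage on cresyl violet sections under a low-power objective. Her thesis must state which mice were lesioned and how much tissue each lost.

**1. How do images of such damage arise?**

NMDA causes transient oedema, which is bright on T2-weighted scans and can extend into surviving tissue. Later, cresyl violet stains neurons and glia, while NeuN antibody marks neurons. In rat midline thalamus at 7 T, one-hour brightness distinguishes successful infusions but averages five times final volume, with wide scatter. Low-power cresyl violet gives about half the NeuN volume.

**2. What should she do in mice?**

She should expect similar discrepancies and check, particularly as findings vary among laboratories. She should scan pilot NMDA and vehicle mice at one and 24 hours, trace adjacent sections in both stains blind, and examine disagreements at high magnification. Any scan cutoff needs testing in fresh mice.

**3. What can her thesis say?**

If the stains disagree, "cresyl violet gave smaller volumes" is safe. "Glia hid the border" goes too far, since surviving neurons might instead have lost NeuN. She should report summed NeuN-free areas multiplied by section spacing, and exclude mice by scan only once her check supports it.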